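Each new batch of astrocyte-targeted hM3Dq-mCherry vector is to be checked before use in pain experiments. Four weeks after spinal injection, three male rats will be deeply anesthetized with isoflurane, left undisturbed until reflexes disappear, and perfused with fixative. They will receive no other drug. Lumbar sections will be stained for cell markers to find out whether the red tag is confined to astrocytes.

Anesthesia is a concern when these astrocytes are activated and sensitivity is measured afterward. CNO given to untouched male rats under deep isoflurane fails to produce the mechanical hypersensitivity seen with awake dosing. This check involves no activation and asks only where the receptor is expressed, so the standard procedure applies.

1. Induce deep anesthesia and confirm that the toe-pinch reflex is absent. The rat must feel nothing, and expression built up over weeks will not switch cell type in minutes.
2. Perfuse with buffered saline followed by 4% paraformaldehyde, to clear autofluorescent blood and preserve the tissue.
3. Postfix, cryoprotect and section the lumbar cord, sampling across the injected region because expression varies with distance from the needle.
4. Stain for GFAP, NeuN and Iba1, so that astrocytes can be distinguished from neurons and microglia.
5. Score overlap with mCherry in confocal stacks, since neighboring cells can appear merged in a flat image.

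Perfuse under full anesthesia as usual, and release the batch if the tag is confined to astrocytes.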